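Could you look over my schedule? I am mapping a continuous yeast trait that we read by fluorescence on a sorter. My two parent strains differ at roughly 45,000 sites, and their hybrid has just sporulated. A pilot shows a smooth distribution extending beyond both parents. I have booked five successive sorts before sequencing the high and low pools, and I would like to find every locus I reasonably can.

Postpone those bookings and breed the population further. With parents this different, nearby alleles may often act in opposite directions. Until crossovers part them, even five sorts will have little net effect to work on.

1. Isolate the spores, let them mate at random in bulk, and sporulate the diploids. Repeat once, with large numbers and no trait selection. This step matters most for both locus count and resolution.
2. Starting with over a million haploids of one mating type, keep about 100,000 from each 5% extreme, correcting for cell size.
3. If time remains, sort each pool in the same direction twice more, allowing about 20 hours of growth between sorts.
4. Sequence the pools, along with controls collected before and after sorting without regard to fluorescence.
5. Score observed against expected allele counts using G = 2Σ O ln(O/E). Attach the frequency difference's sign, apply 40 kb tricube smoothing, and call peaks and troughs where controls yield at most a tenth as many.

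Experience elsewhere is mixed, and three meioses may not be optimal. Confirm that an independent repeat matches your peaks better than shuffled positions.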